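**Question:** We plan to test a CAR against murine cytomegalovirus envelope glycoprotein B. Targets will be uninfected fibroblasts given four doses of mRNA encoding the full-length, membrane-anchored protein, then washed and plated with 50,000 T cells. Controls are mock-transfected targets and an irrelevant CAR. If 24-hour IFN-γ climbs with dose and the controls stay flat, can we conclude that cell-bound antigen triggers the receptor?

**Best answer:** Whenever a bulk signal is attributed to one source, I look for another that the blank would miss, since it would inflate the result. For example, purified protein can bring its own ATP into a binding assay, probably from the bacteria that made it, unseen by a protein-free control.

With envelope-specific CARs, the candidate is free virus. Higher infection doses yield more virions, which can stimulate T cells directly and imitate recognition of cells. But that requires virions in the well. Your fibroblasts receive the message for a single membrane protein, so there is neither an inoculum nor any progeny virus.

The ordinary reading therefore holds. Go ahead with the controls you've listed, and report that pattern as dose-dependent activation by cell-bound glycoprotein B.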